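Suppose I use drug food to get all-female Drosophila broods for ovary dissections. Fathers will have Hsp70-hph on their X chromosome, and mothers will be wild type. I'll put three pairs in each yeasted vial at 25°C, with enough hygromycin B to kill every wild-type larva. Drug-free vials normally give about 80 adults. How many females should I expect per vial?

Inheritance says 40, since every daughter gets her father's X and no son does. But that arithmetic assumes a gene works even when its promoter receives no activating signal. All that's available then is baseline expression, and when resistance fails in that state, the likely reason is that the baseline is too low.

My daughters would be facing hygromycin with one uninduced copy. I could well get fewer than 40, possibly almost none, so scaling on that figure could leave me short of ovaries. I can't calculate the loss, which depends on the marker and where it sits. Hsp70 at 25°C can protect against G418, puromycin and blasticidin and still fail to make hph effective.

I'll add water-bath treatments of 30 minutes at 37°C, the first 24 hours after setup and the others on days 3, 5 and 7. A pilot will compare heated and unheated vials over several doses and vehicle, four vials apiece, to find the lowest dose that removes all sons with little loss of daughters. My forecast will then be the heated vehicle yield, halved because all daughters are carriers, times the fraction of daughters surviving the drug.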